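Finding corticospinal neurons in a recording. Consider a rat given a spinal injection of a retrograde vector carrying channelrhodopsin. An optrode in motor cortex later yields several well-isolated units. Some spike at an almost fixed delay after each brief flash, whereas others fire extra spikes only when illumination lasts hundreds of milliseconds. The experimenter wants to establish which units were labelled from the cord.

Delayed responses arise either when a weak photocurrent charges a cell slowly or when labelled neighbours excite it. In locus coeruleus with strictly noradrenergic expression, the second route appears unlikely, so rejecting slow responders wastes labelled cells. Laboratories disagree on that exception, so verify it by collision testing before using it.

This recording is from cortex, where pyramidal cells excite one another. Apply the conventional criteria: accept units with prompt, reliable, low-jitter spikes after brief flashes and waveforms matching their spontaneous spikes. Long-pulse excitation alone does not establish labelling here.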